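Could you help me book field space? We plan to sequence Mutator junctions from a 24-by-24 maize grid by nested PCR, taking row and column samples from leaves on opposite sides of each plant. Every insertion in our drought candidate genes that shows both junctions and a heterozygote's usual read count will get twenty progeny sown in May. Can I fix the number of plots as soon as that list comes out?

Most people would worry about sowing families for somatic insertions, but your opposite leaves should confine those to one axis, where they are easily recognised.

I would look instead at using amplified yield to decide what exists. When different templates are copied together, the favoured ones crowd out the others, and further sequencing only samples the same imbalance. In reptile blood, primers meant for one parasite can amplify a relative so preferentially that a doubly infected animal gives a clean trace of the relative alone.

Your poorly recovered junctions are the hidden parasite. Expect roughly a quarter of sites to be one-ended, and counts to vary hundreds of times between insertions, probably because each junction has its own repeat variant and flank. Your list would omit useful alleles, and you would book too few plots.

Fortunately, a given insertion performs much the same in both its pools, so build the list on that. Shift reverse-read starts eight bases left, sum the ends, and normalise pool totals. Set a low floor from unrelated pools, then accept sites exceeding it in exactly one row and one column, whichever end appears and however modest the count. Book plots from that list, including weak and one-ended calls, and confirm inheritance in the progeny.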